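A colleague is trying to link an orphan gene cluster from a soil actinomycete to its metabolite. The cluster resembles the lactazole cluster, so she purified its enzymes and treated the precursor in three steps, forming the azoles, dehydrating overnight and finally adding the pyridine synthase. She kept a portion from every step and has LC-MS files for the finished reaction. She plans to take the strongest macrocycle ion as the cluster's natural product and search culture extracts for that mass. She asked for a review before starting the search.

The strongest ion in this reaction may belong to a compound the organism never makes. Dehydration ran overnight with nothing present to close the ring, so serines that ordinarily escape had time to react. Preformed azoles cannot be relied on to protect them. Lactazole precursor handled this way loses water from all five free serines and ends up mostly 18 Da under the natural mass. If its dehydratase and synthase are instead introduced together after the azoles, it ends up 18 Da over.

The most useful change is to repeat the reaction with all components present from time zero. Suitable starting conditions are 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA plus synthetase, glutamate and Mg-ATP, held at 25 °C overnight. She should run the two-stage schedule beside it and compare both with her original.

For the existing sample, she should count the serines remaining after azole formation, note any threonines, and provisionally expect every such serine to be dehydrated. The portion saved before cyclization will test this, since each azole removes 20.026 Da and each dehydration removes 18.011 Da. Deducting the leader amide and one more 18.011 Da from its mass gives the neutral macrocycle.

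In reactions and extracts alike, she should trace the candidate and at least one water in each direction, using 0.1 m/z windows spaced by 9.005 for doubly charged ions. In the reactions, the leader amide will report cleavage, and a ±100 m/z window around the 4+ precursor will show stranded intermediates. MS/MS can then place the dehydrations. Without an authentic standard, the assignment needs a culture metabolite with matching retention time and fragmentation.

A race between dehydration and cyclization is an inference from lactazole alone, and her enzymes may tolerate staging. Comparing the three schedules will tell her whether they do.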